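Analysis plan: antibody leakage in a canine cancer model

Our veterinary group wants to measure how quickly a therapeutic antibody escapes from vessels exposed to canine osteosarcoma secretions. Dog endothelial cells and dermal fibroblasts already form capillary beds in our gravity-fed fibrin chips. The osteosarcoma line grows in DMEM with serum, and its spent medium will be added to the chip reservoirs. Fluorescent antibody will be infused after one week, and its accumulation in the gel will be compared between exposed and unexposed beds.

Leakage can only be measured from vessels that the antibody enters, so the key decision is to hold spent medium to about a third of the feed. An equal or stronger mixture may look better by marker expression, but it drives sprouting and widening until flow becomes undependable. The gel may also pull off the walls.

The third is provisional, since its basis is qualitative and confined to colorectal cells. Preliminary chips will receive one-fifth, one-quarter or one-third. They will also compare stopping supplemental VEGF and FGF with continuing them, each with and without spent medium. Stopping is our default because the dose is known to work that way, although unexposed beds can perfuse with continued supplements. We will choose conditions that combine altered shape with dependable day-seven flow.

1. We will incubate about one million tumour cells in 20 mL of medium for five days and spin out the debris.
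2. All chips will receive complete endothelial medium for 24 hours. VEGF and FGF will then be left out, unless the preliminary chips favour keeping them.
3. From 48 hours, each 3 mL of feed at the default dose will contain 1 mL of spent medium and 2 mL of fresh medium carrying the remaining supplements at 1.5 times normal strength. Additional controls will receive matched cell-free DMEM with serum.
4. Each day we will reset a reservoir height difference of about 10 mm and reverse its direction, aiming for interstitial flow of a few micrometres per second. Millilitre-scale reservoirs will be refreshed every 48 hours.
5. At about 168 hours, we will verify perfusion with 70 kDa dextran before infusing antibody.

We will look for winding, bulbous vessels roughly half again as wide as controls, without requiring changes in length or junction density. Gel detachment or blocked dextran will trigger a dose reduction. Some fragmentation near day five, by itself, will not.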